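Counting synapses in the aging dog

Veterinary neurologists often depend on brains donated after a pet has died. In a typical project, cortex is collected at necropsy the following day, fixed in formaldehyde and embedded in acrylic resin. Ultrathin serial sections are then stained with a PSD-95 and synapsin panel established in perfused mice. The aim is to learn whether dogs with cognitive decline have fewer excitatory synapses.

Select the antibody afresh on the necropsy tissue. A change in tissue history can almost abolish one clone's labeling while sparing its siblings, thereby imitating synapse loss. In resin sections, PSD-95 clone K28/43 fails this way in human autopsy cortex, whereas K28/77, K28/74 and K28/37 work. That evidence is slim and does not establish their performance in dogs. Titrate all three on sections from several dogs, and keep the one that detects the most synapsin-apposed puncta with the fewest strays. Use it throughout, and verify any deficit with another clone.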